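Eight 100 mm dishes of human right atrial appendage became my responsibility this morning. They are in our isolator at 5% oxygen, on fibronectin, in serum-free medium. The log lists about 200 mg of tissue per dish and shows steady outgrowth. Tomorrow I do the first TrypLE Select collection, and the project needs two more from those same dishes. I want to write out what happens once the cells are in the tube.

I must put fibronectin back after each collection that leaves tissue in culture. After rinsing, each dish gets about 5 mL at 10 µg/mL in saline for 30 minutes at 37°C, then fresh medium.

Simply refeeding could cost me most of the later harvests. Even minutes of TrypLE apparently strip the coating, and I have no serum to replace it, so cells could keep emerging with nothing to grip. Support for this is limited and the effect may vary by setup, so I will check that new cells flatten and travel outward.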